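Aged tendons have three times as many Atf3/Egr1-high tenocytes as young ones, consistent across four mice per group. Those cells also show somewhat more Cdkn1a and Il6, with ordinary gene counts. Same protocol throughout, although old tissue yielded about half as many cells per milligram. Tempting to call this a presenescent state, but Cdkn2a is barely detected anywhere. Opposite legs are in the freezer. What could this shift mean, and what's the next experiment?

The first explanation to exclude is a dissociation response that differs with age. Atf3 and Egr1 are classic digestion genes, and Cdkn1a and Il6 also rise with acute stress. Old, crosslinked tendon digests differently under the same protocol, and the halved yield could reflect selective recovery as well as lower cellularity. Consistency across mice and normal gene counts don't rule this out.

Alternatively, old cells may react more strongly to the same insult, or carry a real stress state in vivo. Presenescence is the least supported reading, although Cdkn2a is detected too poorly in droplet data to count against it.

Cryosection the opposite tendons without thawing them first, fix the sections immediately, and run RNAscope for Atf3, Egr1 and Cdkn1a, with Scx or Tnmd to identify tenocytes. Put both ages on each slide, include positive and negative control probes because old tendon autofluoresces, and score blind by mouse. Count nuclei per area too, to see whether cellularity explains the yield. If sectioning fails, pulverise frozen tendon into TRIzol for qPCR. Cold digestion is no substitute for intact tissue, since it may still induce stress genes.

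If the excess persists in intact tissue, call it an age associated stress state, and test p21, lamin B1 loss and γH2AX before invoking senescence. If it disappears, digest fresh tendons of both ages with and without actinomycin D to confirm induction, or switch to nuclei from frozen tissue. To identify transcripts made during digestion directly, label them with 4-thiouridine (SLAM-seq), including an unlabelled digest for background and, if feasible, labelled intact tissue for normal turnover. Pilot the dose, since 10 mM suits about 30 minutes, not a long tendon digest.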